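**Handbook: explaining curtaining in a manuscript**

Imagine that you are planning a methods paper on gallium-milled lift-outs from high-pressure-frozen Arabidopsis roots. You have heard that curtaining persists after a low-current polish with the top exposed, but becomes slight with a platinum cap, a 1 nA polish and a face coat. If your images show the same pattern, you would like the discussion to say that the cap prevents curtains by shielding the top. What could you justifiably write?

1. **Credit the complete sequence.** The two preparations differ in both capping and polishing current, so comparing them cannot single out the cap. If your images agree, state plainly that the sequence gives a continuous protective layer and minimal curtaining, while gentle polishing with an exposed top is insufficient.

2. **Offer mechanisms as possibilities.** Platinum forms an uneven, gapped layer on a roughly milled face, and those gaps probably contribute to curtains. The cap may keep the beam from carving top irregularities into the face. Alternatively, the 1 nA polish and a good face coat may account for the benefit.

3. **Say that findings differ between laboratories.** Name your tissue, mount and instrument so that readers know the scope, and check the effect here using the remaining steps.

4. **Mount about six sections from one block on one grid.** Shared material limits unrelated variation. Make them about 5 µm thick and attach them to a silver-coated support film.

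5. **Polish half before capping.** With the grid perpendicular to the ion beam, use a cleaning cross-section at 30 kV, 1 nA and 4 µm z-depth. These are your controls.

6. **Cap the whole grid.** Deposit organometallic platinum for 20 seconds, with the gas injector perpendicular to the grid so that it covers the tops.

7. **Polish the remainder identically.** Current can then no longer explain a difference.

8. **Coat and thin everything alike.** Return to the 10° milling angle and coat for 60 seconds to protect the faces during thinning.

9. **Score platinum gaps and curtains blind by cryo-TEM.** Hiding the groups keeps your preferred explanation out of the scores.

10. **Match the claim to the outcome.** If both groups curtain alike, investigate the face coat, contamination and sample before drafting. If both are smooth, write that either order works. If those capped first are smoother, report that capping first helps on your system, and adopt it.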